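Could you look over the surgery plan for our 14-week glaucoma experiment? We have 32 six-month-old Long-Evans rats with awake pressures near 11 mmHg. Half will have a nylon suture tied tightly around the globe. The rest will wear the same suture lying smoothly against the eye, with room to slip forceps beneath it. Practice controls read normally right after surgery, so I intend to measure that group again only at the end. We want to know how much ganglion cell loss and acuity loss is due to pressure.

The most important change is to tie your controls much more loosely. A loop lying smoothly against the eye appears to tighten with time, and pressure can double within three to five weeks. This may affect about half of such eyes, which then lose ganglion cells and make the effect of hypertension look too small. It also happens after eye growth has ended, so your rats' age offers no protection.

1. Place 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus. Use a slipknot secured by three simple throws.
2. In controls, leave visible gaps between the exposed thread and the conjunctiva. Look again after the last throw, and redo any loop that has settled flat. Forceps also pass under loops that later raise pressure, so that test is insufficient.
3. Try this first on a few pilot animals, because no gap size is established. Photograph the eyes, follow them for at least five weeks, and copy the fit of those that remain normal.
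4. In the hypertensive group, tighten until forceps no longer pass easily.
5. Measure at two minutes. Expect about 45 mmHg with tight loops. A normal control reading at this stage cannot tell you whether there is enough slack.
6. Measure both groups every week through week 14, awake and at the same hour.
7. Fix your acceptance rule now. For example, require at least 80% of each control eye's readings to be below 20 mmHg. Check that cutoff against your baselines, inspect each eye for upward drift, and report exclusions.
8. Add spare rats, since even some loose loops raise pressure. Count by animal, as fellow eyes tend to behave alike.

Compare acuity with the controls as well as baseline, because loose sutures can also cost some vision. The evidence on failure rates is thin, so let your pilot inform the number of spares.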